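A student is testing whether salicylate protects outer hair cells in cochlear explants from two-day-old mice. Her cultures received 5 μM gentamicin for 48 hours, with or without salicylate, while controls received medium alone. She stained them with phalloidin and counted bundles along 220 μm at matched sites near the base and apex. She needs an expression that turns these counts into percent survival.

The standard estimate divides treated bundle counts by control counts, and its weakness is that a bundle can outlast its cell body. To see when this matters, let B be the mean bundle count and d the fraction of bundles with no body. The mean number of intact cells is B(1 − d). Using t for treated and c for control gives:

Intact survival = 100 × (Bt / Bc) × (1 − dt) / (1 − dc).

Cisplatin decapitates enough cells to pull the final factor noticeably below one, which is why it requires a myosin VIIa stain to confirm a body under every bundle.

These cultures received gentamicin. In neonatal mouse explants at this dose and duration, it leaves only about one cell in fifty decapitated. With control d near zero, the factor is approximately 0.98, which shifts an estimate of 50% by about one point. The expression thus reduces to:

Survival ≈ 100 × Bt / Bc.

The student can use her existing counts, calculating base and apex separately because gentamicin damage varies along the cochlea.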